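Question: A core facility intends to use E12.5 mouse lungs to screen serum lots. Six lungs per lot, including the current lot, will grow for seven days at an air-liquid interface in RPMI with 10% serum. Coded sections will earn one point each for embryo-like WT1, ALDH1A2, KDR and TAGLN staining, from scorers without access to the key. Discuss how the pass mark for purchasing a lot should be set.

Model answer: Favouritism towards the familiar lot is not a concern, because the scorers cannot identify it.

The weakness is that cultured organs are being graded against a standard taken from the intact animal. Expression patterns do not always survive such a transfer, and a label can fail while its cells remain. A checklist containing such labels penalises ordinary specimens, wherever its threshold is placed.

Here the error runs towards rejecting good serum. Which items are at risk cannot be deduced, but the available qualitative evidence implicates three of the four. A demanding pass mark could fail even the current lot, while a lenient one would let uninformative points decide the purchase.

Specifically, WT1, ALDH1A2 and KDR do not reproduce their in vivo patterns in control lungs cultured for about a week. The reason is unknown. TAGLN, ACTA2, POSTN and the endothelial marker EMCN do resemble theirs. A missing mesothelial outline therefore cannot be counted against a serum.

The facility should rebuild the checklist before setting a threshold. It should stain day-seven explants grown in the current lot, with uncultured E14.5 lung in the same run, trying EMCN in place of KDR. Only markers that label the expected structures across independent controls should earn points. Unless its markers pass, the mesothelium is recorded as not assessable. The pass mark should then be drawn from the control scores and tried on further blinded controls, with the criteria revised if those fail.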